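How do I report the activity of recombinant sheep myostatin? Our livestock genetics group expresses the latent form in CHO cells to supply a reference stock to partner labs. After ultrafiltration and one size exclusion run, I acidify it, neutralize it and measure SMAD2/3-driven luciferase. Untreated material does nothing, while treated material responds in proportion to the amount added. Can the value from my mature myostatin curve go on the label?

That value may include activity from CHO proteins. Latent host TGFβ, for example, could survive your purification, remain silent until acidified and then drive the same reporter. Evidence for such background is slim and concerns human cells, so test your own material.

Prepare empty-vector CHO medium with identical volumes, fractions and concentration. Give it, your stock and buffer one hour at pH 2.5, then neutralize. Assay below saturation with and without 100 nM GASP1, an antagonist selective for myostatin and GDF11, after verifying that it silences a similar dose of matching mature standard.

Interpolate every well before subtracting, because the curve bends. Your label value is (equivalents without antagonist − equivalents with antagonist) × dilution factor. Trust it if dilutions agree and you recover standard added to activated mock.

The unblockable portion should resemble that mock. If it makes up most of the signal, purify further. Also confirm that untreated stock signals on reporters transfected a day earlier with the protease TLL2, alongside mock, GASP1 and no-TLL2 controls. Label the vials in GASP1-sensitive mature myostatin equivalents.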